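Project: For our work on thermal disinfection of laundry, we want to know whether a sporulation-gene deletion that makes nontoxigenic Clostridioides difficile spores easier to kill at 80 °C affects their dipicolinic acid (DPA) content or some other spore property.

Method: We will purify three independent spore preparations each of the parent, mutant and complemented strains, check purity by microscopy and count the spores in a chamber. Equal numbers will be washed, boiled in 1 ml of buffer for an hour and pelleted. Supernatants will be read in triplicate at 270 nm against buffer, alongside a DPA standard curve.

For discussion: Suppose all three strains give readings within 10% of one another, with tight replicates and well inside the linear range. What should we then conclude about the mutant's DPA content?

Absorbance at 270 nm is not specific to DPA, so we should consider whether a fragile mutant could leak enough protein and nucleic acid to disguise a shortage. The two changes need not be independent. A deletion that disturbs spore assembly could both reduce DPA loading and leave other material free to escape, so similar totals could have quite different ingredients. Complementation would reverse both effects together. Equal spore counts, close triplicates and a linear standard curve make the absorbance trustworthy as a number, but none of them identifies the molecule responsible. Since a shortage of DPA is an obvious route to wet heat sensitivity, we should not discard it on that evidence.

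We will add an unboiled aliquot from every preparation, held for the same hour. A high reading there, with little rise on boiling, would warn of background or leakage. Because boiling can release other absorbers too, we will also assay both supernatants with terbium, against DPA standards in the same buffer, and base the comparison on that fluorescence. Until then, we can say only that the extracts absorb similarly at 270 nm. The mutant could have normal DPA or very little.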